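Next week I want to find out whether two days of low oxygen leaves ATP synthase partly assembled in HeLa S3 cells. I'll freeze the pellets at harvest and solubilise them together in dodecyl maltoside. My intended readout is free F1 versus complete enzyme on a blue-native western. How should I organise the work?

I need to know where any F1 comes from before I blame hypoxia. Some extracts prepared this way give that band on blue-native gels, probably because the Coomassie pulls F1 off Fo. Scoring it blindly could make assembly look worse than it is.

So my priority is to put the very same extract through blue-native and high-resolution clear-native PAGE together. I'll load 8 µg each way on 3–12% gradients with 3% stacks. I shouldn't improvise the clear-native side: it needs no Coomassie, a cathode buffer with both anionic and neutral detergents, and a tenth of a volume each of 50% glycerol and 0.1% Ponceau S in the sample.

Both membranes get anti-ATP5A, as an Fo antibody would leave free F1 invisible. Then I'll compare F1 against holoenzyme within each lane. If the methods agree, I'll look at the cells and at my freezing and extraction. If the F1 share shrinks on clear-native, that is the method I'll try first for the oxygen comparison.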